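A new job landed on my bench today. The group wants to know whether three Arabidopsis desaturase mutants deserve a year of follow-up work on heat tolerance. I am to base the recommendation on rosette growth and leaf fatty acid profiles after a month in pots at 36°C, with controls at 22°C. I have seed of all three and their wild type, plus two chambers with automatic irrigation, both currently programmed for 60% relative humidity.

Growth and lipid data from weeks above about 32°C reflect the dryness of the air as well as its temperature. Potted Arabidopsis can grow vegetatively at 36°C with at least 80% relative humidity, but at 60% it may stall or die despite irrigation. I could underestimate heat limits by perhaps 4°C and reject a useful mutant.

The likely reason is that roots cannot keep up with evaporation. With T in °C and RH in percent, the vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa. The present settings give my controls 1.1 kPa and my hot plants 2.4. Raising the hot chamber to 80% brings it to 1.2, so the controls can stay as they are.

First I will put a logger at plant height and confirm that the chamber holds 80% or more while hot. If it cannot, I will add a humidifier or vented covers and recheck the temperature. That minimum comes from one laboratory's experience, so I will try some wild type before committing the mutants.

Then I will establish seedlings for seven days at 17°C under continuous light at 120–150 µmol m⁻² s⁻¹, transfer them, and keep the humidity up throughout. If a line fails, I will compare humidities at 36°C before blaming its mutation. Seed stocks will stay at 22°C, since the hot plants will be sterile.

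I will harvest expanded leaves after 25–30 days, because early samples understate acclimation. After gas chromatography of the methyl esters, I will calculate the double bond index as Σ(mol% × number of double bonds)/100. The hot wild type should still be producing leaves, with an index near 1.5 and 18:3 around 20 mol%. Once that holds, I can judge the mutants, and my recommendation will give the humidity beside every temperature.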